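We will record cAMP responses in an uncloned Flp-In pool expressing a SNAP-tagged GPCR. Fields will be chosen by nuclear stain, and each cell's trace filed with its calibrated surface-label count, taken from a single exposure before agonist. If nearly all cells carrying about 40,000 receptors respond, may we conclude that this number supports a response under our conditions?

Bleaching is the obvious objection, but one initial exposure leaves little opportunity for it. I looked harder at the attachment of a per-cell number to an uncloned population. When such a number comes from dividing a bulk total, empty members dilute it. Flp-In pools can contain both negative and very bright cells, so a Bmax-derived figure can understate what responders carry and make them seem too sensitive.

That error requires an average to stand in for an individual, and none does here. Each count belongs to the cell whose trace you record, and negative neighbours cannot lower it. The conclusion would follow for this agonist dose and readout. Run the analysis as proposed.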